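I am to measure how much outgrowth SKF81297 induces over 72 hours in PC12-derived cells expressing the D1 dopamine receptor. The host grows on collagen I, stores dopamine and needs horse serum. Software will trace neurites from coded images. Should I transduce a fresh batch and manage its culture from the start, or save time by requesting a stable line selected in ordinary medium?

Biased scoring is the obvious worry, but automated tracing of coded images deals with that. What bothers me is adding a stimulus to a system that holds its own supply. The control may then be partly treated, leaving little for my addition to do. Bacterial iron assays have this trouble when a protein digest in the medium delivers iron, so that controls thrive without the carrier being tested.

My cells would have both dopamine and its receptor. They extend neurites without agonist, probably by stimulating themselves, and stable selection doesn't stop it. With high vehicle wells, I would underrate SKF81297.

So I'll start fresh, because that lets me block the receptor from transduction onward. I'll grow and plate in 10 µM haloperidol and wash it off thoroughly the next day. Washing alone would let outgrowth resume, so both vehicle and agonist wells get 10 µM reserpine throughout to deplete dopamine. My response will be the difference between them in neurite length per cell.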